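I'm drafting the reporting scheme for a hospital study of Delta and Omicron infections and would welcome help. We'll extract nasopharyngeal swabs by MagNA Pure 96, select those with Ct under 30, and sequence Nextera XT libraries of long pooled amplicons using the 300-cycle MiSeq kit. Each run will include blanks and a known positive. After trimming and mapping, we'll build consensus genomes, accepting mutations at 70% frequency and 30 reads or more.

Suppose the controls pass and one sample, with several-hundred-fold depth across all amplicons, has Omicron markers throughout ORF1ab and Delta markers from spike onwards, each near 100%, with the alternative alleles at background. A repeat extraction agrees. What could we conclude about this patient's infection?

The main alternative to weigh is a mixed infection stitched into one consensus, since reads of about 150 bases cannot link distant markers. A mixture, though, should show both alleles at lineage-defining sites. At 300-fold depth, a 10% minor lineage would give roughly 30 reads per site and a 5% lineage about 15, against roughly zero to three from error. Your 70% threshold could hide these in the consensus, but you have looked at the underlying frequencies and found only background. PCR template switching would also need both parents and would leave mixed alleles.

Could each amplicon have picked up just one parent? Primer mismatches can do this locally, but here the bias would need to be roughly a hundredfold towards Omicron across every amplicon in 21 kb, then equally strong towards Delta across the remaining 8 kb. That is very unlikely. Template scarcity is no better an explanation. A Ct near 30 suggests roughly hundreds to thousands of copies per reaction, with fewer intact enough for long amplicons. Even if only a few amplified, the lineages would alternate haphazardly and change on re-extraction.

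Contamination with Delta amplicons would likewise have to replace Omicron almost completely across one contiguous region, twice, while sparing the blanks, which is implausible.

You can conclude that the patient's infection is dominated by a Delta–Omicron recombinant, with no evidence of coinfection above a few percent. Report it in a separate recombinant category, giving the breakpoint as the interval between the last Omicron and first Delta marker, around the ORF1ab–spike boundary. Reads spanning both markers, if necessary from a long-read junction amplicon, would add direct confirmation. The result does not show that recombination occurred in this patient, who may well have acquired the virus already recombined, so compare it with local sequences and designated recombinant lineages.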